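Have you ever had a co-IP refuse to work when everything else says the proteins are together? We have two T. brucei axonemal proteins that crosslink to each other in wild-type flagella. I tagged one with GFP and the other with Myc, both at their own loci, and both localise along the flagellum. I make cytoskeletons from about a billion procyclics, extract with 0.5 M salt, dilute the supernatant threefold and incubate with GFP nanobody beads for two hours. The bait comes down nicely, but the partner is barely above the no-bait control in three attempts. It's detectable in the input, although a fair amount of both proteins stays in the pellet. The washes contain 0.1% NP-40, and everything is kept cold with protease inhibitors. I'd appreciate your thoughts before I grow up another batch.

My best bet is that the 0.5 M salt is separating them. This is a common problem with axonemal proteins, because whatever releases them from the microtubules can also break their contacts, and dilution needn't restore those. I wouldn't repeat the prep unchanged. These are the possibilities, likeliest first:

- The contact is salt-sensitive or needs the microtubule lattice. Crosslink before extracting. Try 0.2, 0.5 and 1 mM fresh DSP on cytoskeletons for 30 minutes at room temperature in PIPES or HEPES, then quench with 50 mM Tris for 15 minutes. Leave out reducing agents until elution.
- The paired proteins stay in the pellet, and you're extracting a separate pool. Sonicate cytoskeletons into small fragments in about 150 mM salt and clear them gently. Fragments carry many proteins, so this gives weaker evidence of a specific interaction.
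- A tag weakens the contact, which can happen despite normal localisation. If your crosslinks map near a tagged end, move that tag.

I'd split one batch between your current method, DSP followed by salt, and sonication alone. Blot equal cell equivalents of pellet, input and unbound material alongside the eluate. Rescue by DSP points to dissociation during extraction, while rescue only by sonication suggests the pair stays on the axoneme. If neither works, suspect the tags. Keep the no-bait control and probe for an unrelated axonemal protein to check specificity.

Crosslinking may push more protein into the pellet, so save it. Solubilise it in 1% SDS without reductant, dilute at least tenfold into buffer with 1% Triton, and pull down from that. Use anti-Myc here, with the GFP-only line as the control, because GFP nanobodies bind denatured GFP poorly. Elute in sample buffer with 50 mM DTT to cleave the DSP.

If that fails, deplete one protein by RNAi and see whether the other leaves the axoneme. Together with your wild-type crosslinks, that dependence would make a good case without a co-IP.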